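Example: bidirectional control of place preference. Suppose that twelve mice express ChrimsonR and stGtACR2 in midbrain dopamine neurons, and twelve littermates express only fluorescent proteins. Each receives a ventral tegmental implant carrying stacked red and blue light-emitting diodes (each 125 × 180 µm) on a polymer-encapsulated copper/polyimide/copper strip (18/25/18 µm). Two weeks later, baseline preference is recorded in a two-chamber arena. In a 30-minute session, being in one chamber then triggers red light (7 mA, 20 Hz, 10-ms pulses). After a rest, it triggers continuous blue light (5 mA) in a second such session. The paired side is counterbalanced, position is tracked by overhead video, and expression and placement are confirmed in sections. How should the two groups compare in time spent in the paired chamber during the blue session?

Blue light opens stGtACR2 chloride channels and suppresses dopamine neuron firing, which mice find aversive. It also excites ChrimsonR somewhat, but the large chloride conductance should dominate in cells expressing both. Could reward from the red session keep the opsin mice returning to that chamber? It may at first, but each visit now brings immediate inhibition and no reward, and 30 minutes allows many visits in which to learn this. Controls receive the same light and warmth without either opsin, so they should stay near baseline, roughly half the time. The opsin mice should therefore spend less time in the paired chamber than controls, most clearly later in the session.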